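Anyone stretching tendons would assume that percentage extension compares them fairly. But the sugar-derived chemical methylglyoxal shortens the starting length of collagen's repeating pattern, as measured by X-rays. Treated fibrils then seem much stretchier, even when they finish at the same spacing as controls.

Cell biologists likewise express the phosphorylated form of the enzyme AKT as a fraction of total AKT. Long exposure to certain inhibitors can lower that total, for unknown reasons, exaggerating the gain in phosphorylation. In both cases, the treatment moves the benchmark used to judge it.

Exercise.

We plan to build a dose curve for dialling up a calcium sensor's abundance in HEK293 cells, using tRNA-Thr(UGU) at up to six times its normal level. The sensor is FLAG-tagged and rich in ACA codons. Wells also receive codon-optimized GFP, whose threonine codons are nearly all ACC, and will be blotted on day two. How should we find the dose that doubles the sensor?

Solution. A doubling must be measured against something, and the obvious candidate sits inside the treated cells. If that standard shifts, its shift is credited to the quantity under study. GFP corresponds to the starting spacing and to total AKT, although neither analogy tells us which way it will go.

In these cells it rises, possibly because a modified wobble uridine lets the tRNA read C-ending codons. A sensor-to-GFP curve would be too shallow, so we would choose too high a dose or decide that doubling was impossible. Unlike collagen spacing, band intensity has no absolute scale, so we need a replacement reference.

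Extra tRNA-Thr(UGU) raises optimized GFP despite the near absence of its matching codon, which means that a codon table cannot certify a control. Stain for total protein and calculate sensor per total protein at each dose, relative to no added tRNA. Draw a separate curve for GFP, also titrating it without sensor. Because the stain does not correct for delivery, average independent transfections, and read off the dose at which the sensor's own curve reaches two.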